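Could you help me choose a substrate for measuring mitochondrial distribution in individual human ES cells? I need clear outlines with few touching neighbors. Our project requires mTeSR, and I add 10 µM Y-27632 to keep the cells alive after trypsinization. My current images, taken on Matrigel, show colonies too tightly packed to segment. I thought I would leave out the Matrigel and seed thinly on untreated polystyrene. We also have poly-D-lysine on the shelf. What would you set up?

Use the poly-D-lysine. In mTeSR, expect the cells to fail to attach to untreated polystyrene even with Y-27632. They can grow separately on that plastic when the inhibitor is combined with fibroblast-conditioned medium, which probably supplies attachment factors, but your project rules that out.

Dissociate with trypsin-EDTA and seed about 10,000 cells/cm² on poly-D-lysine in mTeSR. Keep 10 µM Y-27632 in every feed. Besides helping survival, it blocks ROCK and so reduces the myosin II activity that holds junctions together. On Matrigel, colonies can persist at this dose.

Image on days 2–3 and passage every 3–4 days, because this combination clusters fairly readily. Allow roughly a day and a half per doubling.

Before measuring mitochondria, stain for Oct3/4 and E-cadherin. The fraction of Oct3/4-positive cells with linear E-cadherin at shared borders should be well below that in your colonies. These conditions rest on one laboratory's work, so also confirm Nanog expression, three-germ-layer potential and the return of colonies on Matrigel without inhibitor.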